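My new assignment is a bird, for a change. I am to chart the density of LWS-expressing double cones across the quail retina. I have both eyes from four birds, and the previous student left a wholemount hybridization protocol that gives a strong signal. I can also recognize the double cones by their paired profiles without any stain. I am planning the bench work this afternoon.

A strong signal tells me nothing about cones that are gone. Hybridization apparently removes photoreceptors, which could depress my counts and displace the peak. I will therefore probe just one retina per bird, checking against brightfield that intact double cones are positive in all regions. If they are, I will count pairs by shape in the other retina, fixed and unhybridized, and divide by frame area to build the map. I do not know how much quail tissue suffers, so I will also compare pair densities between matching regions of the two eyes.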